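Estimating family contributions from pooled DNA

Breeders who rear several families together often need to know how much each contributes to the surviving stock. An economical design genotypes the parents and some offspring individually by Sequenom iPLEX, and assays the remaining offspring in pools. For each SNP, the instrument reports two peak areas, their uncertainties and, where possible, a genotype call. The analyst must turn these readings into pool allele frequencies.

Raw ratios mislead because even an absent allele often registers some area. Begin by deducting each peak's uncertainty from its area, which can sharpen homozygote clusters considerably while leaving heterozygotes almost stationary. Exclude corrected totals below about 3, set negatives to zero, and calculate atan2(B, A)/(π/2) in radians. The benefit is not widely tested, so compare cluster plots.

Homozygotes may still lie far from 0 and 1, which no heterozygote-only correction repairs. Therefore map each SNP's three genotype means to 0, 0.5 and 1, interpolating pools linearly and clamping outside.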